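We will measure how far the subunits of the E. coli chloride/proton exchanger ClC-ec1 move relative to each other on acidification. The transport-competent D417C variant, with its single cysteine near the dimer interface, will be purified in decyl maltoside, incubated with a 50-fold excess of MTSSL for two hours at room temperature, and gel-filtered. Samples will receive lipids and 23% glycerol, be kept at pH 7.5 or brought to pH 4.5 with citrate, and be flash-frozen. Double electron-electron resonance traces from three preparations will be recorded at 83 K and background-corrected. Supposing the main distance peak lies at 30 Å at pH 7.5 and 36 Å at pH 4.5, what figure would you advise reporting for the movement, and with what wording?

The label sits near the dimer interface, which raises the question of whether labelling followed by acidification could leave damaged protein. For that to explain the shift, most of the sample would have to be altered, since it is the main peak that moves. There is little reason to expect this. D417C transports, MTSSL is a small modification made under mild conditions, and both samples carry the same label. ClC-ec1 is also robust in decyl maltoside, has lipids present here, and normally works at about pH 4.5, where its transport is routinely assayed. Denaturation or aggregation would tend to smear the distribution instead of producing a defined peak at 36 Å.

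I would report 6 Å, worded as follows: "The most probable distance between spin labels at position 417 of the two subunits increased by about 6 Å, from 30 Å at pH 7.5 to 36 Å at pH 4.5, consistent with a pH-dependent conformational change." This describes the separation of the labelled sites, which need not equal the displacement of whole subunits. Give the spread across the three preparations alongside it.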